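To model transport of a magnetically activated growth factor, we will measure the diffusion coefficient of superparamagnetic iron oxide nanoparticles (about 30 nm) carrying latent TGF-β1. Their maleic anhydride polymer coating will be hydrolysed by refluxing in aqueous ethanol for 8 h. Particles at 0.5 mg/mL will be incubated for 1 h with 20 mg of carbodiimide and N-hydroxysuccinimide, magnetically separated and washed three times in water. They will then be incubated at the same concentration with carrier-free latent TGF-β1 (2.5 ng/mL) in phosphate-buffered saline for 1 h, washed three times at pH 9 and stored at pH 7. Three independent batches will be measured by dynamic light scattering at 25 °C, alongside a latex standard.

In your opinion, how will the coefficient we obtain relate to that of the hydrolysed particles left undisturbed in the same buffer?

Let's start with what we're adding. A 30 nm iron oxide particle weighs roughly 7 × 10⁻¹⁷ g, so we have about 7 × 10¹² particles per mL. Latent TGF-β1, at roughly 100 kDa, supplies about 1.5 × 10¹⁰ molecules per mL. Even with perfect coupling, only one particle in several hundred carries protein, which cannot measurably shift the average.

What else differs from our undisturbed reference? Its carboxylates keep it dispersed by repulsion. In our sample, we convert many to neutral esters, then repeatedly pull the particles together magnetically and move them into saline. That favours aggregation, and magnetic collection also recovers clusters more readily than single particles. Hydrolysis at pH 9 restores charge, but is unlikely to separate particles already stuck together.

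Would a little clustering matter? Scattering rises roughly with mass squared, so if just 5% of our particles form ten-particle clusters, those supply about a third of the signal. The latex standard cannot reveal this.

We should therefore expect a lower coefficient than for the undisturbed particles, possibly severalfold, with a broader distribution, reflecting processing rather than bound TGF-β1. Before using it in the model, we should run a protein-free batch through every step. It will probably match our conjugate.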